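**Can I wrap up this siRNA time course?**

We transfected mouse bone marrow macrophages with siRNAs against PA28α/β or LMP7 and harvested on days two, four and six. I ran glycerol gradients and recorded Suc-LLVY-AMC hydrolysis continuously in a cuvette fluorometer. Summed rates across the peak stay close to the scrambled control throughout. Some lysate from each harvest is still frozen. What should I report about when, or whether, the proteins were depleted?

**Top answer**

Reporting "no knockdown" could write off transfections that worked. Even complete PA28α/β loss may leave a macrophage gradient peak almost intact. Cells short of LMP7 build cores with β5, which also cuts your substrate. Recording rates in a cuvette changes neither fact.

Thaw the lysates and probe every harvest for PA28β and LMP7 together. Normalize each band to loading, then divide by the scrambled value for that day. Those ratios give your depletion time course. Add a PA28α blot, because the β band may not reveal selective loss of its partner.

Before giving the rates any meaning, process replicate wild-type cells and both knockouts exactly as you did these samples. Divide each summed peak by the wild-type sum and see whether any shift exceeds the scatter. You need this check because the PA28 finding has little replication, while published effects of LMP7 loss run from lower through unchanged to higher, for unknown reasons. Partial, short-term silencing may also behave differently from a knockout, so the bands still decide.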